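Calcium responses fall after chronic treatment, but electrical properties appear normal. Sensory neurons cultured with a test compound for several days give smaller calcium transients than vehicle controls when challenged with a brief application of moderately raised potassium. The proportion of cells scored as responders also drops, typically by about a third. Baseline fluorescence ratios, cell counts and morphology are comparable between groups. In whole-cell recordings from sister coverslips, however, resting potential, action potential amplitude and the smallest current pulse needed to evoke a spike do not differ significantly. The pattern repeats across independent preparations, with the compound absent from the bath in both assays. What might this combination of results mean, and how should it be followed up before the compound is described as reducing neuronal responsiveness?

The likeliest explanation is reduced voltage-gated calcium entry, which can leave resting potential, rheobase and spike height unchanged. Smaller transients would also push cells below the responder cutoff. Reduced sodium current is another candidate: an abrupt pulse can outrun inactivation and evoke a spike in a cell that fails during slower depolarization by potassium.

1. Measure calcium current density and voltage dependence, using subtype blockers if they differ.
2. Record voltage during the same potassium challenge. Weaker depolarization or less repetitive firing could escape single-spike measurements. Also compare rheobase and the fraction firing to one-second ramps, and count spikes at one to four times step rheobase. If these differ, measure sodium currents. Check the existing rheobase confidence interval too, since nonsignificance does not establish equivalence.
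3. If calcium currents and voltage responses are normal, examine calcium handling through decay kinetics and store depletion with thapsigargin.
4. Match cell sizes and subtypes across assays, since patching may have missed the affected population.

For now, report "reduced potassium-evoked calcium transients". A broader claim needs reduced firing or transmitter release, ideally to a physiological stimulus.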